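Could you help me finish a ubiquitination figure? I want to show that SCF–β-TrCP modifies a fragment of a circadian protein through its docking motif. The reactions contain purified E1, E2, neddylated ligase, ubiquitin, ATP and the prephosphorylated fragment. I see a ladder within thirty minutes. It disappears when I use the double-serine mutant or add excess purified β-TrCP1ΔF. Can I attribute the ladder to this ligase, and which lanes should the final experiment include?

Go ahead with that interpretation, and finish the figure with the usual omission controls.

A serine mutant and ΔF can mislead in cells or lysates, where destroying or covering a motif may also exclude an unknown partner that does the real work. Your reactions contain only purified components, so there is no pool of alternative partners to displace. Competition with your ligase for the substrate is the straightforward reading.

1. Check each protein preparation on a stained gel, and match the concentrations of normal and mutant fragment. Put both through the same kinase treatment and cleanup.
2. Prepare a complete reaction and reactions lacking E1, E2, ligase, ubiquitin or ATP. The lane without ligase reveals any modification by the E2 alone.
3. Include the serine mutant and an unphosphorylated normal fragment. These test whether recognition requires the phosphorylated motif.
4. Titrate ΔF into complete reactions, keeping the amount of storage buffer constant. Competition should weaken the ladder progressively.
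5. Start the reactions with ATP, sample at 0, 5, 15 and 30 minutes, and stop each sample in SDS loading buffer.
6. Blot for the fragment itself. A ubiquitin blot would also detect free chains and modified enzymes.
7. Quantify loss of the unmodified band on unsaturated exposures, show the ladder alongside it, and repeat with independently assembled reactions.

If the controls behave, write that SCF–β-TrCP ubiquitinates the fragment in vitro and requires its phosphorylated docking motif. This figure needs no edited cell lines.

Whether a cellular function needs the ligase is a separate question. Evidence on that kind of inference is limited and differs between labs, so check it in your own cells if you later make that claim.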